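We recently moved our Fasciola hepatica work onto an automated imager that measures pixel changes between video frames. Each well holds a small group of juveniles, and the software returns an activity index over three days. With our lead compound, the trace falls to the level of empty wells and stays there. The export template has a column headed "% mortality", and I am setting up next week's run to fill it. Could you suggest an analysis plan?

The usual approach is to set empty wells to 100% mortality and solvent wells to zero, but that only gives the activity index a new name. A paralysed fluke changes no more pixels than a dead one. Juveniles can remain alive through days of total stillness, even at around a thousandfold above their motility IC50, so neither a flat trace nor a potent curve estimates deaths. A more sensitive camera would have the same problem.

Build an independent endpoint into next week's run.

1. Include solvent wells and a killing control, such as a susceptible strain given 40 µM triclabendazole for 72 hours.
2. Record for the full 72 hours to catch slow effects. Normalise each reading to solvent wells at that time, because their activity can drift upwards.
3. As soon as recording ends, give the imaged flukes three washes with phosphate-buffered saline at 37°C.
4. Incubate them in 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes in darkness at 37°C. Photograph the green and red channels, using a separate fluorescence microscope if necessary.
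5. Classify individuals, since a whole-well signal will not give you counts. Green alone is viable, red alone is dead, and anything ambiguous gets its own tally.
6. Confirm that solvent wells are green and the killing control is red, then calculate viability as 100 × viable / examined.

Relabel the software's output "% motility inhibition". Put the staining counts and replicates for each dose in another table, and base any flukicidal claim on that table alone. For runs already discarded, survival is "not determined", whatever the template requests.

If the lead leaves flukes still but green, report them as immobilised and viable at that time. That could still be useful therapeutically. Whether they regain movement is a separate question, which you can answer by removing the compound and continuing culture.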